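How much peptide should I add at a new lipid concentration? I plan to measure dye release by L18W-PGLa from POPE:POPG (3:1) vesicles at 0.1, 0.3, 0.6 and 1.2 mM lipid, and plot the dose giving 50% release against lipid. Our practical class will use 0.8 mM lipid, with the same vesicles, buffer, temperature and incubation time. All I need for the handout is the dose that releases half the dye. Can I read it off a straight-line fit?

A hasty write-up would go wrong by calling the slope of that line the true amount of peptide bound per lipid. Your plot is an equi-activity analysis, P = x(L + W/K), where P is total peptide, L is lipid, W is the water concentration, and x and K are the apparent bound ratio and partition coefficient. For this peptide and lipid mixture, that K can be up to about eight times the one from tryptophan spectra, and the disagreement does not tell you which to believe. Anyone who needs the bound amount should check both against free peptide measured after removing the vesicles.

Your handout, though, only needs a dose. The line is built from doses that give 50% release, so it predicts them however much peptide is really on the membrane. Your 0.8 mM also lies between measured points, and the class will work under the same conditions.

Fit P = aL + b, confirm that the points follow the line, and put its value at L = 0.8 mM in the handout.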